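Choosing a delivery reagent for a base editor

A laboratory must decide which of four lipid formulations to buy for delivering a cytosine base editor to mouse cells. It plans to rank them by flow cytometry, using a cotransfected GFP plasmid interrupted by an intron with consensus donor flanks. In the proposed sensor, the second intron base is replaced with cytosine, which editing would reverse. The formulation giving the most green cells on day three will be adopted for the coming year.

The ranking is meaningful only if the unedited sensor is dark, and this one is unlikely to be. Either donor base can be changed alone and still leave many cells fluorescent, probably because strong flanks sustain U1 pairing and high copy number compensates for poor splicing. The laboratory would largely be ranking delivery of the reporter.

Build the off state with two hits. Keep the editable cytosine and also alter the first intron base or a flank, so that editing returns the site to a tolerated one-hit state. Clone several candidates and their predicted products, and transfect them without editor alongside the parent and a transfection marker. Retain a pair with background signal when off and strong signal when on. This step matters because the rule derives from one intron in two cell lines.

For each formulation, use identical gates to calculate:

Editing signal = percent positive with sensor and editor ÷ percent positive with the cloned on state.

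Report intensity as well, since percentages can saturate. Before purchasing, confirm that nickase alone gives no signal, sequence the edited reporters, and clone and test any bystander products, because exon edits can destroy fluorescence.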